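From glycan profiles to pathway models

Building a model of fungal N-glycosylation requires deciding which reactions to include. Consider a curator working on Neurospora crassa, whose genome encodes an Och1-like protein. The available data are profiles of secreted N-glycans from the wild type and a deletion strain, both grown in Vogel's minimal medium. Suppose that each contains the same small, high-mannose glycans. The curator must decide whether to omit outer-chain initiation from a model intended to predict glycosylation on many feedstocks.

Omitting the reaction would confuse what a fungus does in one medium with what it is able to do. Aspergillus fumigatus illustrates the distinction. Its wild type forms Och1-dependent glycans in Sabouraud broth, yet forms none detectably in minimal medium, probably because expression depends on the medium. A model based on the latter condition would lack a real pathway.

The reaction should therefore remain unresolved until three strains have been compared: the parent, the deletion and a constitutively expressing complement. Each is grown in minimal medium, Sabouraud and relevant feedstocks, since inducing conditions cannot be assumed to transfer between species. Shared batches and uninoculated controls account for foreign glycans.

A parental peak that is absent from the deletion and control, and restored in the complement, supports including the reaction under that condition. A peak confined to the complement supports an active enzyme whose natural conditions of use remain unknown. Either needs structural confirmation by mass spectrometry and mannosidase digestion, and constitutive levels should not be used to set rates. Uniform profiles call for checks of expression and redundancy before anything is removed.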